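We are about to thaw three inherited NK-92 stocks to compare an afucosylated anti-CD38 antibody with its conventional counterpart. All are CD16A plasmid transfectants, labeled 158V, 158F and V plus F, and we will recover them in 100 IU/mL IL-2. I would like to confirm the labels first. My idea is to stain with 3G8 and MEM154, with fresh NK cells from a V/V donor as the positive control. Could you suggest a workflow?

Confirm the labels by sequencing, because your stain could make all three stocks look like F. MEM154 is V-specific, yet even V-expressing NK-92 transfectants give no more than about five or six times the isotype signal, and they separate poorly from F.

Your donor control would offer false reassurance. MEM154 can type fresh primary NK cells, which can stain roughly ten to a hundred times more brightly for CD16. That gap in receptor level probably explains the difference.

1. Recover the stocks, extract RNA from each, treat it with DNase and make cDNA.
2. Sequence across position 158, numbered 176 if the leader peptide is included. Use deep sequencing for the V plus F stock, since the variants can be expressed unequally.
3. Include samples of known genotype, a no-template control and a no-reverse-transcriptase control. Trust the calls when the known samples give the expected bases and both negative controls are clean.
4. Stain live cells with 3G8 and an isotype control to establish surface expression, which sequencing cannot show. Both variants bind 3G8, V more strongly, but its brightness will not identify them.
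5. If you want a flow check for future thaws, test sequence-verified V and F lines in your host with titrated MEM154, 3G8 and isotypes. Compare them at similar 3G8 signal, although such matching may or may not permit typing. Adopt MEM154 only if they separate reproducibly, and only for single-variant lines in that host at that expression level. If they overlap, keep sequencing. The mixed stock needs sequencing either way.

I would not delay the work to try overnight IL-2 withdrawal. It lifts both stains in most lines, but there is no assurance that this recovers the distinction.

Start your antibody comparison with the stocks that are 3G8-positive, and label each according to its sequence.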